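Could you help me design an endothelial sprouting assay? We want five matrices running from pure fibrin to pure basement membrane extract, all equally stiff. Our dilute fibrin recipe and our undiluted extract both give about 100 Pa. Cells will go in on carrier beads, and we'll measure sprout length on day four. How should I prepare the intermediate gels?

Moving from one sparse network to another takes you through mixtures in which neither is at full strength. Stiffness usually declines faster than concentration, so matching the ends says little about the middle.

Combining your working solutions equally would halve both fibrin and extract. If that softened the gel, you could mistake a mechanical change in sprouting for a biochemical one.

Dilute collagen behaves this way with equally stiff Matrigel: the modulus holds at about 25% Matrigel and falls beneath both pure gels at 50–75%, probably through dilution and reduced fibril connectivity. For fibrin this is only a suspicion. To settle it, make cell-free gels at 0, 25, 50, 75 and 100% extract, in triplicate from one lot, and compare storage moduli at 1 Hz and 1% strain once fully set. If the middle dips, hold final fibrinogen constant in the blends using a stronger stock, and remeasure before seeding.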